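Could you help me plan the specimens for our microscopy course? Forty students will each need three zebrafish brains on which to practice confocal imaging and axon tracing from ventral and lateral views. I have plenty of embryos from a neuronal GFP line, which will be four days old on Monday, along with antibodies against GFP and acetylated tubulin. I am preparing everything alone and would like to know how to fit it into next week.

Ordinarily you would fix in paraformaldehyde and dissect, but 120 brains would keep you at the forceps for some ten hours. Choose trichloroacetic acid on Monday instead, so that collagenase can free them all together.

Fix anesthetized larvae, including plenty of spares, overnight at 4°C in 2% trichloroacetic acid in PBST (PBS containing 1% Triton X-100).

On Tuesday, wash in PBST. Recovery rates are undocumented, so test small portions for 10, 15 and 20 minutes, rocking at room temperature in 1 mg/mL collagenase in PBS. Stop with PBST washes when bodies loosen, swirl gently in a dish, and count whole brains. Process the remainder using the best time.

Block for an hour in PBST with 5% normal goat serum and 2% bovine serum albumin. Give both primaries (1:1,000) and then secondaries (1:500) one night each at 4°C, washing between them.

On Thursday, mount in PBS in electrical tape wells and check that tracts are unbroken. Exercises needing bright-field anatomy, native fluorescence or acid-sensitive antigens still require conventionally dissected specimens.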